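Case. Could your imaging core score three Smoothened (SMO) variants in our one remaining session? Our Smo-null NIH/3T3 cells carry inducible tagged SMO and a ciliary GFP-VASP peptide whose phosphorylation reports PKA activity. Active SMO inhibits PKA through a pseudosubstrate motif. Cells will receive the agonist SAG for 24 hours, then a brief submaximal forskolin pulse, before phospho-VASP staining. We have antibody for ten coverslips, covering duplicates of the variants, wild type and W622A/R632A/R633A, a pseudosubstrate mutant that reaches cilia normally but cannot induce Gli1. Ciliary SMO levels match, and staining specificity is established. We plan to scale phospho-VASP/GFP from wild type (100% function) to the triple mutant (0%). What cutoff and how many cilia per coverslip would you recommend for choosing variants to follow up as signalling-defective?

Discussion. My first impulse is to suggest a halfway cutoff and a hundred cilia per coverslip. But a cutoff only means something if the ends of the scale are apart, so I should ask what establishes that. Ciliary SMO levels match, which disposes of trafficking differences, and the staining is specific. The triple mutant cannot induce Gli1. Nobody has said, though, that it leaves this reporter highly phosphorylated.

Could it fail at Gli1 and still lower phospho-VASP? I know from Hedgehog biology, separately from these facts, that active SMO also drives the cAMP-raising receptor GPR161 out of cilia and can couple to inhibitory G proteins. Neither route obviously needs the pseudosubstrate motif. After 24 hours of SAG, the mutant could therefore have reduced ciliary cAMP production as much as wild type has. GLI activation may require direct, sustained inhibition of PKA, while a peptide responding to a brief pulse mainly reports how much cAMP was made.

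Does forskolin rescue the comparison by bypassing receptors? Only partly, because a submaximal response remains sensitive to both stimulatory and inhibitory G proteins. Direct inhibition might still dominate and give a good window, and results differ between labs on whether such mutants still suppress PKA reporters, but I think there is a substantial risk that the two controls will sit close together. I would then be dividing by noise, and a variant that cannot signal could look normal. Counting more cilia cannot create a missing difference, and with duplicates, variation between coverslips will soon be the limit anyway.

I have no spare antibody for a pilot, but Gli1 qPCR needs neither that antibody nor the microscope, and the triple mutant is already a known negative for it. So I would set no phospho-VASP cutoff, and would choose variants for follow-up by SAG-induced Gli1 in parallel wells. I would still use the session, imaging about a hundred cilia per coverslip and starting with the four controls. Only if their separation clearly exceeds the disagreement between duplicates would I express the variants as percentages, and those would describe reporter suppression alone.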